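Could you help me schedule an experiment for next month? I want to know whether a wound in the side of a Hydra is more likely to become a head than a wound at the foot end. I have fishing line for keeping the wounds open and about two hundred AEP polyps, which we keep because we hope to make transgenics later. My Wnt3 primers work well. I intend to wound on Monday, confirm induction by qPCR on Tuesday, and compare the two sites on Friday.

Obtain Basel polyps before you begin, or 105 if Basel is unavailable. Both form ectopic heads after prolonged injury, whereas AEP could leave you comparing zero with zero. Tuesday's qPCR would give no warning, since all three strains turn up Wnt genes when impaled.

1. Run a small pilot with Basel and your AEP stock, and use the frequencies to choose group sizes. The evidence on strains is thin and comes from transverse wounds, so AEP's failure at the foot end is only an expectation.

2. Take off each experimental animal's head and foot immediately before inserting the line. Existing organizers prevent extra heads even when Wnt expression rises.

3. For the side wound, push the line across the middle of the column and leave it there for 12 hours.

4. For the foot-end wound, run the line along the body axis for 12 hours. Then remove it, amputate the oral half and keep the aboral piece, tracking which end is which. This cut is essential. The regenerating oral end otherwise suppresses the far wound, probably because it regains inhibitory activity first, and you could wrongly decide that the site cannot make a head.

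5. Treat the side-wounded Basel group as your positive control. Add impaled intact polyps as a negative control, and a group with the line withdrawn at once to measure what wound duration contributes.

6. If you also want to test TCF dependence, divide additional animals between recovery in 5 µM iCRT14 and in 0.05% DMSO. The inhibitor should lower the counts.

7. On Friday, four days after injury, record ectopic tentacles for every animal. Expect anything from a lone tentacle to a whole head.

If Basel responds while AEP only induces Wnt3, suspect the background before your technique, and reconsider making AEP transgenics for this particular question.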